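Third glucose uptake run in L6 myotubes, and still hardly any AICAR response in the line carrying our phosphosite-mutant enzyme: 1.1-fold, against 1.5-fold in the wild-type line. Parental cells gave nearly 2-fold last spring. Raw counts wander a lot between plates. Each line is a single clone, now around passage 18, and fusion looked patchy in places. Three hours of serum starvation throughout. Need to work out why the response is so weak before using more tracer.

I'd suspect poor differentiation and clonal drift first. Even your wild-type line responds weakly, and patchy fusion would explain both that and the wandering counts. With one clone each, 1.1 versus 1.5 can't yet be attributed to the mutation.

Thaw early-passage stocks and parental cells, keep them subconfluent during expansion, and differentiate in 2% horse serum for six to seven days. Before using tracer, check fusion and myosin heavy chain, then blot phospho-AMPK Thr172 and phospho-ACC after 2 mM freshly prepared AICAR for 40 to 60 minutes.

Weak signaling in every line points to the AICAR or medium. Nucleosides in some alpha-MEM formulations can compete with AICAR uptake, so treat without them. If only the clones fuse badly, rederive them as pools or use three clones each. Good fusion and signaling point to the uptake assay or a downstream defect. Your three-hour starvation is reasonable.

Then run one small plate with all three lines in triplicate, including 100 nM insulin as a positive control and 10 µM cytochalasin B for background. Keep uptake to five to ten minutes, wash quickly in ice-cold buffer, and normalize to protein. Check basal counts too, since high basal uptake compresses the fold change.

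If independent, well-fused mutant lines still respond less than wild type, the effect is probably real.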